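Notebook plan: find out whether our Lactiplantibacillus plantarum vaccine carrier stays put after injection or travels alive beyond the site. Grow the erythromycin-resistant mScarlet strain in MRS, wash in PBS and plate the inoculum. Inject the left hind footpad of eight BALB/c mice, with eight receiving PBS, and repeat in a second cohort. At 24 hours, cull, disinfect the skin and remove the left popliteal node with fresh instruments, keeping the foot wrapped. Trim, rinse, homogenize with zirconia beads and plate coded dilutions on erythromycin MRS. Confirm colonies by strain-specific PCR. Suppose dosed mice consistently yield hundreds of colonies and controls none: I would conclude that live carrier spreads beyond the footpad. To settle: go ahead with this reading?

Hundreds of colonies from a popliteal node need an explanation, so I am looking for ways they could appear without live carrier having left the foot. Transfer from the injection site during dissection is the obvious one, and PBS controls cannot exclude it because their feet contain no carrier. But the foot stays wrapped, the skin is disinfected, the instruments are fresh, and the node is trimmed and rinsed. Consistent carryover at that level across two cohorts seems unlikely.

Erythromycin MRS could also grow naturally resistant resident bacteria, but the negative controls and strain-specific PCR answer that. Because the PCR is performed on growing colonies, DNA from dead carrier cannot explain the result, and neither can lingering mScarlet fluorescence. Bead beating, traces of disinfectant or loss of the resistance marker would lower recovery. Homogenization might split chains and raise the count somewhat, but it cannot create viable organisms.

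The injection itself deserves more thought. Fluid pushed into a tight footpad raises tissue pressure and can drive bacteria into the lymphatics within minutes. The colonies might therefore reflect immediate drainage rather than later transport by phagocytes. That would matter for a claim about active invasion or the timing of escape. Here, though, the question is whether injected carrier stays put, and drainage caused by the injection is one real way of failing to do so. The node is anatomically separate from the footpad, and the organisms are alive there at 24 hours.

I would go ahead with this reading unchanged. Given the supposed results, I am quite confident that live carrier reaches the draining node, with little remaining risk that handling explains it. The conclusion as worded needs no evidence of replication, long-term persistence or systemic spread, and it claims none of them.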